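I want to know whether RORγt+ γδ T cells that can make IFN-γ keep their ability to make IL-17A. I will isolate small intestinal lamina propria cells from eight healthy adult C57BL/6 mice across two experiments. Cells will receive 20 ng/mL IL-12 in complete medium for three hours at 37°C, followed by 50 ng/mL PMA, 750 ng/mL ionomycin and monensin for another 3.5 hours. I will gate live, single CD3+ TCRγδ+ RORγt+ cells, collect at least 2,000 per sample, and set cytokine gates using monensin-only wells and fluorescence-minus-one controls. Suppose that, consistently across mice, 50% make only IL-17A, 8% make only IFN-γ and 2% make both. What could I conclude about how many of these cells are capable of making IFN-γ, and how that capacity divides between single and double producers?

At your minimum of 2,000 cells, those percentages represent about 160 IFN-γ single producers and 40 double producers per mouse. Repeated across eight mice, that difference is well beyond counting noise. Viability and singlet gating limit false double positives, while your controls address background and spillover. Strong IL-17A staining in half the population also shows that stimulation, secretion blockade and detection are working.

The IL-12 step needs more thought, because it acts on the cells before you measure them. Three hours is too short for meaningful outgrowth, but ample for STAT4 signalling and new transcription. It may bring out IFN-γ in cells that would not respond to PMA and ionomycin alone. To measure capacity, though, it would have to bring out all the capable cells, including those still firmly committed to IL-17A. Experimental results for RORγt+ γδ T cells from the gut suggest that it can fall short there. IL-23, despite its association with IL-17, elicits IFN-γ from more of these cells, and most of the difference lies among double producers. Retention of the IL-23 receptor is a plausible explanation, but the finding has limited support and could not be inferred from your percentages.

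Some of your 50% making only IL-17A may therefore be able to make both. A shortfall caused by the stimulus would recur in all eight mice, so their agreement offers no protection.

I would divide each sample between your IL-12 condition and mouse IL-23 at 40 ng/mL, giving both three hours without monensin and then your usual 3.5-hour stimulation. Comparing single and double producers within each mouse will show how large the gap is in your hands. For now, 8% and 2% describe the IL-12-primed response, and they probably understate both total IFN-γ capacity and its overlap with IL-17A.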